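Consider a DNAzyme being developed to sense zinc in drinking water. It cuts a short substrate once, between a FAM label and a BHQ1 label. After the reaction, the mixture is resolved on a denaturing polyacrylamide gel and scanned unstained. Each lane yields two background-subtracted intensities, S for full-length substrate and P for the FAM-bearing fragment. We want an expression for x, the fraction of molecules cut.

Let a lane contain N moles of label, and let a and b be the signals per mole of substrate and product in the gel. Then

S = aN(1 − x) and P = bNx.

Defining f = b/a gives fS = bN(1 − x). Therefore P + fS = bN, and

**x = P/(P + fS).**

Both a and b describe molecules that have already undergone electrophoresis. That process can abolish most of BHQ1's quenching, probably by altering it chemically, so a can exceed b/2. Neither solution measurements nor FRET distances capture this change.

Substituting such an outside estimate, g, yields

apparent x = x/[x + (g/f)(1 − x)].

If g is four times too large, a true 50% becomes 20%. Setting g = 1 instead overestimates x, though moderately when f is below two.

Values of f are sparsely documented, so measure yours by dividing the signal of a fully cut standard by that of an equimolar intact standard on the same gel. The derivation also supplies a check: equal loading fixes N, so P + fS must remain constant as cleavage advances.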